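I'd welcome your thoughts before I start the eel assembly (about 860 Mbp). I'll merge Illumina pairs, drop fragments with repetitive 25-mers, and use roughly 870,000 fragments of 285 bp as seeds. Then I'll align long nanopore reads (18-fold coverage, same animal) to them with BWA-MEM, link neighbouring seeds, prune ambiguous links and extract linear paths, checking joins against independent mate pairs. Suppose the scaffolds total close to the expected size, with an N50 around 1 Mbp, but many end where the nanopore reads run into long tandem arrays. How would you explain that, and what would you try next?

Picture one DNA molecule passing through the pore. In unique sequence it carries a seed roughly every kilobase, so it links many neighbours. Once it enters a tandem array, it carries none, because you filtered those out. Unless it survived extraction and pipetting at sufficient length to reach a unique seed on the far side, it cannot bridge the array, and the path ends.

Could ordinary coverage gaps explain the breaks instead? At 18-fold they should be uncommon, and they wouldn't cluster where reads continue into repeats. Pruning might discard a few true bridges supported by single reads, but that would matter widely only if many reads reached both flanks, which you can check in your existing alignments.

The likeliest explanation is that the arrays are longer than your reads can span, as expected for satellite DNA. That limits contiguity without implying that the scaffolds are wrong. I'd first recover any reads anchored on both sides, then sequence gently extracted, unsheared, size-selected DNA from the same animal, aiming for reads of 50 to 100 kb or more. Extra coverage at the present lengths will help little. For arrays that remain unspanned, use optical mapping, Hi-C or a linkage map to order scaffolds across them.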